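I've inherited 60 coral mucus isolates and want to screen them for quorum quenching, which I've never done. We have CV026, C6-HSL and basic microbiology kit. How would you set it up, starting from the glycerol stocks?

I'd incubate each isolate with C6-HSL, then use CV026 to see what remains. Streak the stocks on marine agar, check purity, and grow single colonies in marine broth at 25 to 28°C for one to three days.

Dilute each 1:10 into 1 mL of marine broth containing 10 µM C6-HSL and 50 mM MOPS at pH 6.7. Buffering matters because alkaline cultures inactivate AHLs, giving false hits. Shake for 24 and 48 hours alongside uninoculated medium with and without AHL, plus a known degrader if available. Spin down, check pH and filter the supernatants.

If some isolates need seawater R2A or casamino acids medium, grow them there, then pellet and incubate overnight in PBS with 10 µM C6-HSL, alongside cell-free controls. Those media alone can abolish the purple response, mimicking degradation.

Grow CV026 overnight in LB at 28°C, mix 1:100 into soft LB agar cooled to 45°C, and pour over LB plates. Add 50 µL of supernatant to punched wells and read after one to two days at 28°C. Missing or smaller purple halos mark candidates, provided the incubated cell-free AHL control is clearly purple. Try the controls first, raising the AHL if halos are faint.

Retest hits in triplicate with boiled cells, which should leave the signal intact if removal is enzymatic. Also add fresh AHL to their supernatants just before plating. If purple still fails to develop, suspect toxicity or signalling inhibition. Finally, acidify spent supernatant to pH 2 overnight, adjust to 6.5 and retest. Restored signal points to a lactonase.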